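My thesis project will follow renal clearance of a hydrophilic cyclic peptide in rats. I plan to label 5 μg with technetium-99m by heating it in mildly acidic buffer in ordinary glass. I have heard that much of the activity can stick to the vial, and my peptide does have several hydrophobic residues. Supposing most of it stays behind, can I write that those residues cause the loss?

No, that would claim too much. Under such conditions, glass can retain more than four fifths of the activity despite nearly complete labeling and a negative log D. The leading explanation is that the wall has a limited number of adsorption sites, enough to capture much of a tiny peptide load. Your hydrophobic residues could play a part, but ionic or hydrogen bonds to silanols have at least as good a claim.

Find out whether your peptide is affected, which a chromatogram of the liquid cannot tell you. Run duplicate labelings with 5 and 15 μg in ordinary and silanized glass, keeping your intended temperature and volume. Count the removed liquid and drained vials, and report recovery as withdrawn activity, corrected for decay, over starting activity. If it is low, silanized glass with modestly more peptide is the first thing to attempt, with rat biodistribution to establish an acceptable molar activity.

Should you see the loss, state the measured percentage retained, describe adsorption as its likely cause, and leave the type of bonding unassigned.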